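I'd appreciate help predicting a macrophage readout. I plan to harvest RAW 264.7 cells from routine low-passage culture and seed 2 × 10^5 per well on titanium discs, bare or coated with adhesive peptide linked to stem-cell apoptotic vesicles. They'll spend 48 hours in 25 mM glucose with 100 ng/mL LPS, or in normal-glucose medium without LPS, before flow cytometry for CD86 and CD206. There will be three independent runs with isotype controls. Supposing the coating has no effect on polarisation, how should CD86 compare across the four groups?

The comparison depends on the strength of the deliberate stimulus relative to anything activating the controls. LPS at 100 ng/mL is roughly ten to a hundred times the concentration needed for a clear RAW 264.7 response. Assuming 1 mL per well, uptake or adsorption is unlikely to make it limiting, and 48 hours is ample for CD86, which rises over roughly the first day.

Harvesting, temperature fluctuations or contact with titanium could activate these cells somewhat. To erase the contrast, however, they would have to rival near-saturating LPS for two days. Brief handling of low-passage cells is much weaker and is shared by all groups, so it might lift the baseline but cannot plausibly explain a difference between media.

Nutrient supply is a closer contest. With doubling every 15 hours or so, 2 × 10^5 cells could become one to two million. At a rough consumption of 0.1 to 0.3 pmol per cell per hour, they would use about 3 to 10 µmol of glucose, against 5.5 µmol per mL of normal medium and 25 µmol per mL of high-glucose medium. The controls could therefore run low late in the incubation, while the LPS cultures consume more per cell but divide less and have a larger reserve. Late depletion is more likely to affect viability than to mimic LPS induction of CD86, and generous volume or matched feeding at 24 hours, with dead cells excluded, would cover it.

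CD86 should therefore be clearly higher in both high-glucose plus LPS groups than in both normal-glucose groups, with bare and coated discs approximately equal within each medium. The controls will probably show some basal staining, so median fluorescence may separate the groups better than percentage positive. The rise belongs to the combined treatment and will probably be driven mainly by LPS.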